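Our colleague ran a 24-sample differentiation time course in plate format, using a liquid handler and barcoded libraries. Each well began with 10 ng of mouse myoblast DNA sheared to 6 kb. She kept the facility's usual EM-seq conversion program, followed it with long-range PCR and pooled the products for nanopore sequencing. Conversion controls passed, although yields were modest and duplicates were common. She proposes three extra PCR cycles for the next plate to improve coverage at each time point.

Extra cycles would only copy the surviving strands. The program inherits a denaturation suited to short fragments, 20% formamide at 85 °C, which probably breaks many long ones. She should instead recover each well's protected DNA in 6.6 µL, dispense 13.4 µL formamide to reach about 67%, and run 80 °C for 10 minutes before chilling immediately. Deamination mix can go straight in, to 100 µL, because APOBEC withstands the added formamide. Yield should rise. Fewer duplicates are likely but less well supported, so she should verify this in paired wells with equal cycles and depth.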